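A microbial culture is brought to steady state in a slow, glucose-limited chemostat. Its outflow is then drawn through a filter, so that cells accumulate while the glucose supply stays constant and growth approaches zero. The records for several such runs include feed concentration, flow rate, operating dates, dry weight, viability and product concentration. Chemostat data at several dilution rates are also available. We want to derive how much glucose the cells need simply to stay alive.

Glucose is divided among growth, maintenance and production:

qS = μ/YXS + mS + qP/YPS.

Here qS and qP are uptake and production per viable biomass, μ is growth rate, mS is maintenance, and YXS and YPS are maximum yields. With nearly all glucose consumed, qS = D × CS/Xv, where D is perfusion rate, CS is feed glucose and Xv is viable biomass. Because dead cells are also retained, total biomass X rises at μ × Xv. Substitution gives

dX/dt = YXS × [D × CS − (mS + qP/YPS) × Xv].

With negligible death and production, Xv approaches D × CS/mS. Doubling maintenance therefore halves the plateau.

Pooling runs assumes that they share mS. Five volume changes cannot guarantee this, since they only establish that less than 1% of the original medium remains. Cells can still adapt differently, even with too few extra generations for mutants to take over. In recombinant Komagataella phaffii at 0.025 h⁻¹, waiting about a week beyond seven volume changes can nearly double maintenance and lower viability and yield. Chemostat duration must therefore be controlled, which leads to these steps.

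1. Set minimum and maximum durations. Calculate volume changes as dilution rate times hours and, under similar conditions, confirm steady state and switch at about seven.
2. Schedule inoculation backward from the switch, matching all runs. Absorb delays by starting later, and analyze unmatched runs separately.
3. Fit mS for each run with the balance above, obtaining Xv from dry weight and measured viability.
4. Predict accumulation independently from the same strain's chemostats. Regress qS − qP/YPS against μ in moving windows of three dilution rates, taking parameters from the slow range where they stabilize.
5. If biomass falls short, examine duration alongside leakage and feed errors.

The evidence is confined to one strain and dilution rate, with no established mechanism or threshold. Elsewhere, match durations as a precaution and find your window using replicates at two or more durations.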